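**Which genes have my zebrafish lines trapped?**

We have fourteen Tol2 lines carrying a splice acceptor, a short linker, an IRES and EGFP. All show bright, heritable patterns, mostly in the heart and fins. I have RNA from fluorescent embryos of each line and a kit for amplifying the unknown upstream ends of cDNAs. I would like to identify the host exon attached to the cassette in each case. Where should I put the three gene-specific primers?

Most people would prime just behind the designed acceptor, sparing reverse transcriptase the structured IRES. However, the host exon may splice to a cryptic acceptor just before EGFP, removing the linker, the IRES and your primer sites. Such fish can still glow brightly, while your reaction yields nothing or amplifies a minor isoform that matches the map.

Put all three antisense 5' RACE primers inside EGFP, which every fluorescence-producing transcript must contain. Counting from its start codon, try 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Sequence even surprisingly short bands.

Follow each sequence upstream from EGFP until it stops matching the cassette, trim the cassette bases and map the remainder. The junction should follow a cassette AG and coincide with a host splice donor. Confirm the insertion's position and orientation by genomic flanking PCR.

This primer layout is inferred from sequencing one construct in one species, so compare junctions across your lines to learn what yours does.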